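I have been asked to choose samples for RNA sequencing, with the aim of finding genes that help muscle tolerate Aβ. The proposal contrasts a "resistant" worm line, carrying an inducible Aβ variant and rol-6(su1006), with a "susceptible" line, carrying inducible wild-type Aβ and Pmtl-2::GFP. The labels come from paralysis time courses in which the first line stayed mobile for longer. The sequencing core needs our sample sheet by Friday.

Everything downstream depends on the word "resistant," so I should check what earned it. The slower line is a Roller and the faster one has intestinal GFP. That is the order I would expect even with identical Aβ constructs, because Rollers paralyze later in this assay. Nobody has established why, and their muscles may be just as damaged. I could spend the budget explaining a marker difference.

Before submitting anything, I need a Roller line with inducible wild-type Aβ and the same temperature-sensitive smg-1 background. I will run it beside the variant at least three times, with three populations and over 100 worms per genotype. For each run I will subtract its time to half paralysis from the variant's. I will also compare total Aβ on a blot about 24 hours after upshift, normalized to loading.

If the delay persists at comparable expression, those two Roller lines go on the sample sheet. If it disappears, we have no demonstrated resistance to profile. I will ask the core for a later slot.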